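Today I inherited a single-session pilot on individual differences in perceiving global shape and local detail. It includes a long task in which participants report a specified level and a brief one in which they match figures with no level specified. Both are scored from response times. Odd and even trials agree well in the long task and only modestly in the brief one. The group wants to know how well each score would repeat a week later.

Discounting both split-halves equally for time could give me the ranking backwards. Retest is roughly stability × √(reliability₁ × reliability₂), and stability, the persistence of error-free scores, depends heavily on the task.

I will forecast from design instead: 0.3-0.4 for instructed reporting and 0.6-0.7 for matching, even though it uses response times. The brief task's split-half is too imprecise to set an upper limit, even after length correction. Support for the matching forecast is slim, so I will request another session and bootstrap participants to compare the retest correlations.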